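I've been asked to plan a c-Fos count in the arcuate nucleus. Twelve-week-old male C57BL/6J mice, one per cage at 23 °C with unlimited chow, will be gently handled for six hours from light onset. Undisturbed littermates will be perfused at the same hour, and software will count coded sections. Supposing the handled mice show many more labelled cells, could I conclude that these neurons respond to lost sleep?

Biased counting is what people usually raise, but coded sections and automated scoring dispose of that.

My difficulty is that the conclusion names one consequence of a treatment that has several. Time awake costs energy and also gives opportunities to eat, and nothing guarantees that the two cancel. Cells that watch the body's supplies can react to whatever is left over.

The arcuate is full of such cells, and fasting activates some of them. Mice like mine can finish these six hours about 5% lighter with food in reach. So I could be overcounting sleep-responsive neurons by including hungry ones. That contribution is untested, and the picture differs between labs, where intake may be flat or more than doubled. From two groups I could conclude only that the procedure activates the nucleus.

To say more, I first need our own figures. I'll measure chow eaten, correcting for crumbs, and weigh every mouse at perfusion hour on two baseline days and after handling, using its own mean as the reference.

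Extra eating would call for matched intake or no food in either group, and I'd still check weight, since they could be in deficit anyway. Falling weight would call for more than pair-feeding. I'd add undisturbed littermates with chow removed for the same six hours, pilot the fast to match the loss, record their sleep, and perfuse without refeeding. I'd also measure corticosterone, as both treatments raise it and handling stress stays uncontrolled.

If fasting reproduces the labelling, I'll report it as possibly metabolic. If handled mice exceed both resting groups, I'll call it a candidate sleep-loss response, and test whether it survives supplemental food that holds weight steady, with sleeping controls on the same diet.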